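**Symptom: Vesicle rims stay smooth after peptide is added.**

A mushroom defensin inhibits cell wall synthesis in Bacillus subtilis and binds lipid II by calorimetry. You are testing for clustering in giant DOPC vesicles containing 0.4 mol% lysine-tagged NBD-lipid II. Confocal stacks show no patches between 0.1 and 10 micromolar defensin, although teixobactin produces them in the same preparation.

**Possible cause:** If the defensin engages the pentapeptide, dye on the lysine may abolish clustering. Teixobactin leaves that stem free, so it cannot control for this failure.

**Remedy:** Move the dye to the tail's distal end by coupling NBD-alkyne to omega-azido lipid II through copper-catalysed click chemistry. Keep the pyrophosphate, sugars and stem unmodified, and repeat the titration.

**Verification:** Either label can interfere, so add defensin to supported bilayers with and without 1 mol% native lipid II and check for assemblies by atomic force microscopy before reporting a result.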